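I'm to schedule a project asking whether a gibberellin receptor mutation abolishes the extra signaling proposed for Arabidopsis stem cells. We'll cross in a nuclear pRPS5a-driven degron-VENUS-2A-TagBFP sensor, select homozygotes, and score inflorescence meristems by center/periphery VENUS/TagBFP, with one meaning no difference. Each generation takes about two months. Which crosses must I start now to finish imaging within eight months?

The whole schedule assumes that I know what a normalized score reads when the effect is gone. If the reference doesn't keep step with the signal, that null value is wrong, and success can look like failure. Some inhibitors of the enzyme AKT lower the total AKT used as a blot reference, so demanding a constant total rejects treatments that worked.

My untested demand is that VENUS and TagBFP keep the same proportion across the dome. In fact, this design reads low at the center without any degron, for reasons still unknown. A mutant that had lost all extra central signaling could still score below one. I'd conclude that another receptor was responsible, and discover too late that I lacked the plants to check.

So I'll start two crosses now, bringing both the sensor and a matched degron-free reporter into the mutant. I can't assume that the wild-type baseline carries over. I'll confirm meristem expression in the generation to be imaged, and book identical imaging for both reporters in both backgrounds. Within each background, I'll map the control and divide the mean sensor score by the mean control score, bootstrapping plants. That quotient is what I'll compare with one.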